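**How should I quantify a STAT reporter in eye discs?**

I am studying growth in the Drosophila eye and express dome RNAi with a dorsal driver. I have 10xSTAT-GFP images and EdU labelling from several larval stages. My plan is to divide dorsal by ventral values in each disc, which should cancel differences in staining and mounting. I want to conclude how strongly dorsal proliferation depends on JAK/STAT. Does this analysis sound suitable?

First establish whether the ventral half stays normal. In the wing disc, JAK/STAT limits production of its own ligand, Unpaired (Upd). Depleting Dome or Stat92E anteriorly causes excess Upd to reach the posterior, where signalling rises above normal and can even induce ectopic wing tissue. If your tissue behaves similarly, a low ratio could reflect ventral stimulation as well as dorsal inhibition. The wing result does not establish that this happens in the eye, so I would proceed as follows.

1. **Get an external baseline.** This matters most for interpreting your RNAi. Process driver-only discs alongside knockdowns, matching age and imaging settings. Subtract background, then divide knockdown dorsal GFP by control dorsal GFP, and knockdown ventral GFP by control ventral GFP. A ventral value above one is exactly what your proposed ratio cannot reveal.

2. **Check the ligand.** Compare upd in situ signals across your stages. Look for stronger, broader or more persistent expression in the depleted territory.

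3. **Try an inhibitor that holds on to Upd.** Dominant-negative Dome lacks the intracellular domain but still binds ligand. In the wing, it blocks signalling without the comparable neighbour response caused by RNAi, making it the better choice for local inhibition. Check dorsal GFP, because the block may be milder.

4. **Score the ventral tissue in its own right.** Compare its EdU labelling, area and differentiation with ventral tissue in controls.

5. **Test any ventral change.** Coexpress the truncated receptor with a dome hairpin against the intracellular region, which the trap lacks. If escaping ligand is responsible, the change should be suppressed. Give the RNAi-only flies a neutral UAS transgene so that Gal4 dilution cannot explain the rescue.

If upd and ventral GFP both match controls, and ventral growth is unchanged, your internal ratio is reasonable. Otherwise, report each half against its own external control.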